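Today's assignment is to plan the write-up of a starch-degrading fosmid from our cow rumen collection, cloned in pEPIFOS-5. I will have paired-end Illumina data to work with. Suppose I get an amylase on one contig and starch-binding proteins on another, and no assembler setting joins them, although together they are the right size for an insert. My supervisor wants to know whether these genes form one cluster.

I am tempted to trust the size, but it cannot answer her question. A rumen clone in this vector can be one circle with two inserts separated by two complete backbones, and the contigs can still sum to just over 30 kb. My supposed cluster could combine genes from two organisms. Nobody knows how often this occurs, and a failed join does not prove it, so I need to see the actual structure.

I will get Nanopore reads and assemble the whole circle with the vector kept. Reads going from the amylase contig across a full backbone into the other contig would show that vector divides them. I will then check the assembly using a restriction enzyme with sites in the inserts and none in the vector. Cutting the backbone could leave me unable to tell a double circle from two fosmids.

Separate inserts will get separate annotations and taxonomy, followed by subcloning for starch degradation. A vector-free join will let me treat them as one insert. For now, my draft will say that linkage is unknown.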